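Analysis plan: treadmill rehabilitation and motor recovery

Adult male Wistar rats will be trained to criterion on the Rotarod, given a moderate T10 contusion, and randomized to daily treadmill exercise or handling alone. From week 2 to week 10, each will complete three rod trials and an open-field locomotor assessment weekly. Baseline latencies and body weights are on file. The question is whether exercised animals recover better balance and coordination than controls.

Whether a rat attempted each trial will be recorded separately from its latency, under rules fixed before testing. An attempt means grasping the rod with the forepaws and working to stay on, which thoracic injury leaves possible even in paraplegia.

Despite training, as many as a third to half of injured rats may not try. Scoring them zero would confuse unwillingness with disability. If 40% refused regardless of ability, the group difference would shrink by 40%, usually with more scatter. Discarding all zeros would instead remove the most disabled animals.

1. A blinded operator will film each placement and note grasp and effort before time.
2. A rat that tries but cannot support itself will be coded as unable and given 0 s. One that tries and falls later will receive its latency.
3. After jumping, failing to grasp or releasing without effort, the rat will be rested, checked for pain, illness and cage-lid grip, and retried up to twice. Persistent non-attempts will be coded as refusals, with latency blank.
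4. The sheet will hold grasp, hindlimb stepping, outcome code, retries, latency, weight and that week's open-field score.
5. Session means will use attempted trials, including inability zeros. Sessions without attempts will be missing.
6. Refusals will be tabulated by group and week. Since they may reflect impairment, the comparison will be repeated with refusals as zeros, and any change in conclusion reported.
7. A second blinded rater will recode the videos. Zeros from rats with weight-supported stepping will be reviewed, and late declines compared with weight gain.

Enrollment will allow for refusal. Open-field scoring will remain primary unless a pilot shows good participation, which may vary between laboratories. The grasp criterion has not been validated, and this coding is not known to reveal otherwise hidden treatment effects.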